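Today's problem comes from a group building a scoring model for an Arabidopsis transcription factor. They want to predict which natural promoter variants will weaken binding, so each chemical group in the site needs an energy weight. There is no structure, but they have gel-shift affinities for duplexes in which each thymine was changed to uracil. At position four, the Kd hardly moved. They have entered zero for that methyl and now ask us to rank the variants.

Before we rank anything, we must check that zero, because every prediction at position four inherits it. Taking away a methyl can let a protein distort the DNA and apparently regain the energy elsewhere. Uracil then looks harmless, although a natural variant lacking the same methyl may bind poorly.

First, order four duplexes of about 60 base pairs, with T:A, U:A, C:G or 5-methyl-C:G at position four. If the site is palindromic, alter just one half and keep the other as a control.

Second, measure all four affinities in replicate. If weak complexes fall apart in the gel, use competition against the labeled reference.

Third, calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and judge each against replicate error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio means about 1 kcal/mol. The cytosine pair is the crucial addition, because it tests the same methyl on a different base.

Fourth, label one end of one strand and footprint the thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with protein. Read the free lanes first to see what the substitution itself does. Differences appearing only with protein reveal an altered complex, which equal gel mobility cannot exclude. Protection of an unchanged half-site confirms occupancy.

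Now set the weight. If methylation rescues binding with a normal footprint, use the cytosine estimate provisionally. If the uracil footprint is altered, its Kd cannot supply the weight. Keep zero if neither pair differs, binding stays specific and the footprints match. If both cytosine duplexes lose specific binding, mark the weight unknown, since the swap changes other groups too. Then rank your variants.

Remember that the evidence for this trap comes from one position in one protein, and compensation is inferred. DNase I also misses some rearrangements, and rescue can reflect DNA shape without physical contact.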